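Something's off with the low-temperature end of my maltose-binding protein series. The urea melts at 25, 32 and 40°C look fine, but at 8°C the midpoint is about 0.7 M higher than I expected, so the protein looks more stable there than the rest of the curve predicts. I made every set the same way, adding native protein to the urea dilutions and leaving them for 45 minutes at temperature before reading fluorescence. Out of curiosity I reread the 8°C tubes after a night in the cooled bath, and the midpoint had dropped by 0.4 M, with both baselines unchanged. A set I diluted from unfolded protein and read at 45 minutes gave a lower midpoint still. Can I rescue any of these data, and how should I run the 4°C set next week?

Your 8°C samples hadn't reached equilibrium at 45 minutes. MBP relaxes slowly near its midpoint in the cold, so unfolding gives too high a midpoint and refolding too low a one, with the truth between them.

Drop the 45-minute readings. The overnight curve is usable if it has stopped moving and matches the refolding set, so reread both if you still have them. If a gap remains, report the midpoints as bounds. Don't force the remaining 0.3 M to vanish, since your prediction is an extrapolation. The warmer sets are probably fine, but confirm with an overnight incubation at 25°C.

For 4°C, I'd do the following:

- Start a pilot now, with three urea concentrations around the midpoint approached from both directions. Equilibration could take several days.
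- Prepare full unfolding and refolding series in sealed tubes with fresh, prechilled urea solutions. Keep the protein around 0.5 µM or less to limit aggregation during refolding.
- Read daily until the midpoints stop moving and agree within about 0.05 M.
- Hold the cuvette at 4°C and flush the compartment with dry nitrogen to prevent fogging.

If the refolding set never regains native fluorescence at low urea, lower the protein concentration. If convergence is simply too slow, fit the time courses to exponentials and use the extrapolated endpoints, checking that both directions agree. In the less likely event that fully equilibrated ΔG values plateau in the cold, add intermediate temperatures to check that they follow the curve before fitting ΔCp, since a departure from two-state behavior there could bias it low.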